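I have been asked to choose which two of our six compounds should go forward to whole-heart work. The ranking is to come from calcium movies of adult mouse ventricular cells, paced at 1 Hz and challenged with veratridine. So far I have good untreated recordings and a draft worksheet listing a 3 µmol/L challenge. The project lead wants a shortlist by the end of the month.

I cannot rank anything in irreversibly overloaded cells, and 3 µmol/L would probably make all six compounds fail. Channel-level potency can overstate the dose a hundredfold or more, likely because beating cells accumulate sodium and therefore calcium. I will start at 20 nmol/L, expecting unpaced transients within minutes, and count them in continuous recordings. That figure has slender support, so I will step down for hypercontracture or edge up if beating stays regular. Once events persist and cells last the full run, I can rank compounds by their fractional reduction of that count.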